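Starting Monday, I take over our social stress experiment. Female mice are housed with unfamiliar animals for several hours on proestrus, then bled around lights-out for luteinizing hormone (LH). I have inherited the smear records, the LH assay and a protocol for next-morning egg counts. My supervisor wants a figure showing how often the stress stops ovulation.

The standard routine is to open the ampulla and treat an empty one, together with flat LH, as failure to ovulate. That assumes stress leaves the timing alone. A mouse that ovulated early could give identical readings because her oocytes have already moved on.

So I will dissect out both complete oviducts 16 to 17 hours after the expected peak, making sure controls have cumulus-enclosed oocytes in swollen ampullae. Every empty ampulla commits me to needling open the rest of that tube, in buffered saline, right down to the uterus. I will log counts, locations and tears.

My figure should separate ampullary oocytes, downstream oocytes and none found in two fully searched oviducts, each split by surge status. Even that last group might ovulate later. Estrous smears cannot help, since they reflect estradiol exposure.

I might expect downstream oocytes in around a tenth of mice without a detected surge, but the evidence is thin and cohorts vary widely. I will measure our own rate and check any apparent early ovulation with an earlier collection.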